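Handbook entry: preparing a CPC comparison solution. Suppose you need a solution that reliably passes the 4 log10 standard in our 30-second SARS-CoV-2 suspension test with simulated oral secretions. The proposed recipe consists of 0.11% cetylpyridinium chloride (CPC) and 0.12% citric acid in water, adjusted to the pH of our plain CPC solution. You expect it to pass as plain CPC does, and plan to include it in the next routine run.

1. Read the ingredients, because CPC's performance does not carry over to every mixture. Benzoate weakens it in this test, and a rinse containing benzoate can give about 3 log10 where CPC alone exceeds 5. Such a recipe would call for testing CPC alone and adding back each suspect excipient.
2. Note that the only excipient here is citric acid, which does not detectably reduce killing at this concentration once pH is adjusted.
3. Prepare the solution as written and include it in the routine run, expecting a pass. No extra arms are needed.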